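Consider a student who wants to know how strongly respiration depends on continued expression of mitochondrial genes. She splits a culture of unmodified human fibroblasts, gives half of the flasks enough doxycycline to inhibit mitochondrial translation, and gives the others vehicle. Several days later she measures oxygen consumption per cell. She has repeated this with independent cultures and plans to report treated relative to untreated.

Doxycycline may remind you of Tet-off strains, where replacing a gene's promoter can cause a defect before any drug arrives. In those strains, you need wild type and a native-promoter add-back to see what the treated-versus-untreated comparison misses. But look at her cells. They are unmodified, so every gene keeps its own regulation and copy number, and her vehicle flasks are the wild type. She should proceed as planned, dividing treated by untreated oxygen consumption in each repeat and reporting the drug's effect with a confidence interval.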